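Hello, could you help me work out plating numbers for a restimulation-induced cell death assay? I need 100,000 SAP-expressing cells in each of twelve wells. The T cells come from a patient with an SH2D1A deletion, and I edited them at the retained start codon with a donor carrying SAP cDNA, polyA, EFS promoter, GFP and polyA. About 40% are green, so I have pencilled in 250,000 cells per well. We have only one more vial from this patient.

Your green signal comes from the EFS promoter, whereas SAP depends on the native promoter upstream. This layout can give plenty of green cells and essentially no SAP, possibly because EFS suppresses the native promoter despite the polyA. Evidence for this is limited, but it concerns your locus, so keep that last vial frozen.

1. Stain your edited cells for SAP alongside healthy, unedited and donor-only cells, and compare intensities.
2. Divide the background-corrected SAP-positive fraction by 0.40. Your plating estimate holds only if the answer is near one.
3. Plate 100,000 divided by the measured SAP-positive fraction per well. If that fraction is near zero, no practical number will suffice.
4. If SAP is scarce, run junction PCR with one primer outside the homology arm. Frequent correct integration means the donor needs rebuilding.
5. Rebuild it as cDNA without a stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. GFP should then track SAP.

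Repeat the stain with any new donor, then assay both bulk and GFP-positive cells.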